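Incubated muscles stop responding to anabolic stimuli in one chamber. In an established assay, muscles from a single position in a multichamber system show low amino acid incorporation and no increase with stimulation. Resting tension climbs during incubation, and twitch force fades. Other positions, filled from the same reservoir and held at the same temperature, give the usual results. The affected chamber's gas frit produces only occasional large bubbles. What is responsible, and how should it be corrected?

The muscles are almost certainly hypoxic because the frit is clogged or its gas line leaks. Sparse, large bubbles oxygenate and stir poorly, so ATP falls, causing contracture, fading force and suppressed protein synthesis. Poor CO2 delivery also lets bicarbonate buffer turn alkaline.

1. Swap the frit with one from a good position. If the fault follows it, replace it, or clean it with dilute acid for salts and enzymatic detergent for protein, then rinse thoroughly.
2. If the fault stays, check that position's tubing, fittings and valve.
3. Restore a steady stream of fine carbogen bubbles, and confirm pH 7.4 and dissolved oxygen matching the neighboring chambers.
4. Verify stable tension and force with a fresh muscle.

Exclude the affected muscles' data, and rinse frits with water after every run.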